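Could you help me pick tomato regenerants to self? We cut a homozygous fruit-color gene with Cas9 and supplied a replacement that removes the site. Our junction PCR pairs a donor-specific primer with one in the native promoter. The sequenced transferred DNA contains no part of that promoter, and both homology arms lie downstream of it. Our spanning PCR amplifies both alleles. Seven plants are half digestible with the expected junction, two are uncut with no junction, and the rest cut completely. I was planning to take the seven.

Go ahead with the seven. Half-cut plants with a correct junction become poor bets when the donor carries the target's promoter, because donor copies can recombine, build the junction themselves and integrate anywhere. In that situation, fully resistant plants with a junction of any size deserve priority. Your transferred DNA lacks the promoter, so it cannot build this junction alone. Your two uncut plants have no junction and most likely carry end-joining mutations.

1. Confirm that starting-line DNA was digested completely in the same run and gave no junction band. Check that cut signal divided by total signal is near 50% for each candidate.
2. Sequence the seven junction products to confirm that they run from the native promoter into the intended replacement.
3. Self each plant and sow about twelve offspring. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Sow more if different branches give different digests.
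4. Test the seedlings with the junction PCR and a PCR specific to the original allele, including a control for DNA quality. Keep those that retain the junction and lack the original allele. Expect about a quarter to qualify in a true family.
5. Sequence their spanning products to confirm that only the donor-derived allele is present.
6. Drop families in which the junction segregates independently of the target. Any donor can occasionally copy flanking sequence from the target and then integrate elsewhere, and any regenerant can be chimeric, which is why progeny testing remains routine.
7. Check both ends by DNA blotting and long-range PCR, since one correct junction does not establish the other.

Then bulk seed from the homozygotes that pass.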